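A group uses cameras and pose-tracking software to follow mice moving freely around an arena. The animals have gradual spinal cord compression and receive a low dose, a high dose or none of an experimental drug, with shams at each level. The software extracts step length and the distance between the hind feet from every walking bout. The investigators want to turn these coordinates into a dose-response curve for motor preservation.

Begin with how a step arises. Weakness shortens it, and reluctance to load a painful paw can do likewise. As a sketch, write the shortening relative to shams as S = aW + bP, where W is weakness, P is pain, and a and b are positive. Stance widening behaves similarly.

Between doses, ΔS = aΔW + bΔP. If the drug reduces weakness but increases pain, ΔS is positive whenever bΔP exceeds a|ΔW|. The better-preserved animals then look worse, however accurate the tracking.

Two unknowns require further measurements. Follow P with von Frey and tail flick testing at baseline and every second week. To approach W, shrink b by unloading the paws: measure endpoint swim speed as distance/time over continuous, wall-free swims. Corroborate this with accelerating rotarod latency. Since training might itself reduce W, postpone it until the endpoint.

Build the curve from these two performance measures relative to dose-matched shams, and plot sensitivity and gait separately. The pain term has only modest experimental support, but it makes a testable prediction: a non-sedating analgesic should lengthen guarded steps.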